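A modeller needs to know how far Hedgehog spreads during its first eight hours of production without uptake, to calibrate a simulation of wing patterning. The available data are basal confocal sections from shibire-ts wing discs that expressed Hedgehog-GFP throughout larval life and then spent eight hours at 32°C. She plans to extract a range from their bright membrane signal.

Start with what contributes to an image:

Signal = surviving old protein + new protein + background.

Both protein terms carry GFP, so one image cannot separate them. Rescaling would work only if they shared a shape, which cannot be assumed. Under a block, constitutive Hedgehog accumulates on basal membranes, while newly induced Hedgehog forms apically biased puncta without that buildup.

The old term must therefore be removed experimentally. Add Gal80ts and shift from 18°C to 32°C, starting expression and block together, with wild-type Dynamin in the marked source. Keep unblocked and constitutive controls, and set background thresholds on uninduced discs.

The remaining term occupies several depths, so collect complete stacks at 0.5 µm spacing. Confirm the block by checking that nearly all puncta adjoin cortical phalloidin. For each particle at position p, calculate

d = min |p − s| over all source positions s, in three dimensions.

Calibrate against each disc's median and 90th percentile of d. These describe accumulation of tagged, driven protein without establishing a route. The apical bias is only qualitative, so check it in XZ views.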